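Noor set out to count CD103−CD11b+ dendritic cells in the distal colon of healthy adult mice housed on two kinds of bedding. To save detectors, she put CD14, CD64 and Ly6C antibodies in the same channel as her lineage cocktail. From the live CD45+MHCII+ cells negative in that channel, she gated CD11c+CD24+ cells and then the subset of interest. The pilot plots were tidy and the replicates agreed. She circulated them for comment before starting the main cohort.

Move CD14 to its own detector and add CD26 before running the cohort. The pilot looks tidy partly because the dump channel has removed cells Noor means to count.

In the colon, CD14+ cells form approximately 30% of the conventional CD64−CD24+CD103−CD11b+ population. Some are CD26+ dendritic cells, which are especially plentiful distally. The others are CD26− macrophages with no CD64, F4/80, CD88 or CX3CR1. Simply dropping the CD14 antibody would bring both back and inflate her count.

She should leave lineage, Ly6C and CD64 in the dump, follow her existing gates, and finish with a CD14 versus CD26 plot. Staining controls set the boundaries, with CD103+ dendritic cells showing where CD14−CD26+ lies and conventional macrophages showing CD14+CD26−. For every mouse, recovered dendritic cells equal the parent count times the combined CD14−CD26+ and CD14+CD26+ fraction.

The pilot files cannot be repaired, because signals sharing a channel cannot be separated afterwards. Since only one laboratory has described these subsets, she could also confirm that sorted CD14+CD26+ cells look dendritic and ingest little zymosan.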